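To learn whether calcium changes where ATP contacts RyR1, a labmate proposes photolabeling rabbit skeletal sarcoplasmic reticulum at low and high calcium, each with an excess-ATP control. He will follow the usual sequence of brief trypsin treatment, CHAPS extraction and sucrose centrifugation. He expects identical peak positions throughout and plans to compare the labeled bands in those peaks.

The competition controls are appropriate, but the sampling needs to change. Trypsin-nicked RyR1 reaches its normal position while most of a heavily labeled membrane-spanning piece, about an eighth of the subunit, remains nearer the top. Matching peaks therefore cannot show that the channels are whole. He would be comparing calcium conditions with much of that region's signal absent.

For each condition, he should withhold some extracted digest from the spin and save the full gradient with its pellet. A gel carrying equal shares of withheld digest, peak, combined nonpeak fractions and pellet, next to the ATP controls, will show which competable bands are depleted from the peak.

He should then find these in single fractions and confirm their origin by N-terminal sequencing. Neither location nor competition is enough, since the calcium pump shares both with the released piece. In the fractions where each fragment lies, he can calculate specific labeling as (label/stain without ATP) minus (label/stain with ATP).

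I recommend proceeding, with the calcium comparison extended to every labeled RyR1 fragment in the gradient.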